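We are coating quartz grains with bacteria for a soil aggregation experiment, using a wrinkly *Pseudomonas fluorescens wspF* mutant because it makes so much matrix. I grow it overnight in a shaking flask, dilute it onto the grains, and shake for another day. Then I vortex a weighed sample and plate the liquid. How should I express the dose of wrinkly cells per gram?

Your colonies descend from two rounds of growth in which smooth variants, spared the expense of excess matrix, can multiply and then lodge on grains beside wrinkly cells. They might make up around a third, although that estimate is untested on quartz. Plate both the dispersed inoculum and the grain harvest, and tally each colony type against an ancestral reference of the same age. Calculate the dose as wrinkly colonies × dilution factor × recovery volume / (plated volume × grams). Report both samples' smooth fractions alongside it, since totals alone could exaggerate your dose.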